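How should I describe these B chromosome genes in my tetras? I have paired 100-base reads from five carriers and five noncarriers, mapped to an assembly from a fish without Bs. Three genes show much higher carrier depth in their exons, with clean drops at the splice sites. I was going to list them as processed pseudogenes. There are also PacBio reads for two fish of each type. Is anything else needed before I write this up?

Yes, you need evidence that the introns are really missing. Complete duplicates can keep conserved exons while their introns diverge until short reads no longer align. Clean edges do not settle it, because conservation can change abruptly at splice sites. Steps 2 and 3 matter most.

1. Normalize each fish's depth by its genome-wide mean and compute the carrier-to-noncarrier ratio R for exons and introns separately. At a single-copy diploid locus, there are about 2R − 2 extra copies. Use the exonic value, and watch for poor noncarrier coverage, which inflates it.

2. Map the PacBio reads from both groups with a genomic aligner. If carriers have raised coverage over exons and introns, with far more variants in the introns, that indicates a complete duplicate. It suggests an older copy with purifying selection on its exons, although it does not show function.

3. Take the candidate long reads, including clipped and unmapped ones, and realign them with a splice-aware tool such as GMAP. Genomic reads that join exons directly support a retrocopy. Standard NGM-LR or BLASR settings can miss these, so flat coverage in step 2 does not exclude one. Keep this pass separate, because it can leave most ordinary genomic reads unmapped.

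4. For fish with only short reads, search for exon-exon junctions found only in carriers. Assemble the clipped ends and unmapped mates of exonic reads, and see whether they lead into the next exon or a divergent intron. Clipping by itself fits both. These checks rest on reasoning, whereas comparing read types has been demonstrated.

5. Make sure your proposed structure accounts for every alignment and appears in other carriers. If structural evidence is lacking, write that the exons are amplified, consistent with either retrocopies or complete copies with unalignable introns.

Both mistakes have been seen in just one group of fishes, and neither their frequency nor the divergence required was measured. Young duplicates with nearly identical introns should show excess throughout.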